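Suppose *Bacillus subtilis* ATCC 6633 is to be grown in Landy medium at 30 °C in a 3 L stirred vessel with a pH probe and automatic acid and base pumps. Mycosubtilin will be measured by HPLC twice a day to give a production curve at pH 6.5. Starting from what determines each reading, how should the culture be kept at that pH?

Each titer reflects what the cells have made, which depends on both pH and medium ingredients. A buffer changes both. In Landy shake flasks starting at pH 6.5, this strain gives roughly a sixth as much mycosubtilin with 100 mM MES as with 100 mM MOPS, and the MES reagent inhibits even at constant pH.

Here, however, the pumps offset whatever acid or base metabolism generates. It follows that neither buffer is required, so the MES penalty never enters the readings. Titrate to pH 6.5 as usual with 3 M potassium hydroxide and 3 M sulfuric acid.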